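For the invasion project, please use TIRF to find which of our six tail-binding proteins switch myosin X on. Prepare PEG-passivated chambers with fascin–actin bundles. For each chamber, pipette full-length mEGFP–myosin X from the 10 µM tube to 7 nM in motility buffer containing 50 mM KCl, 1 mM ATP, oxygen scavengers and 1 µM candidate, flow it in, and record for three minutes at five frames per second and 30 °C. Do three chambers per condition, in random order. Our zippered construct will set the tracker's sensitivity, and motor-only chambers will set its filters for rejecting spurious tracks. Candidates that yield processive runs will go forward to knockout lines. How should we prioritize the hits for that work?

Before ranking anything, I need to know whether a run means that a candidate switched the motor on. Full-length myosin X should be mostly a folded, inactive monomer at 7 nM, but each chamber gets motor straight from a 10 µM tube. At that concentration its weak coiled coil may form dimers, and some could survive dilution long enough to walk during a three-minute movie. I don't know their lifetime, so this is a plausible risk that may prove small. A candidate that merely preserved those dimers would look like an activator.

The tracking setup could hide the problem. If motor-only chambers contain real runs and I tune the filters until those vanish, I will have taught the tracker to reject real motility. The baseline would look clean by construction, while a true activator producing more of the same runs could be lost. The zippered construct might not warn me, because its runs could be long enough to pass. The surviving hits could then favor proteins that clump motors into bright, far-traveling particles.

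Other explanations worry me less. Random order spreads out drift in the reagents, PEG limits surface sticking, and diffusion along bundles won't give sustained movement in one direction. Low salt may favor weak interactions, but it is reasonable for a screen. Clumps should be recognizable in the existing movies by their brightness relative to the zippered dimer.

I'll set the rejection filters on chambers without ATP, keeping motor-only runs as a measured baseline. I'll also predilute the motor to near its working concentration and let it stand until that baseline stops falling, checking at about 0, 15 and 45 minutes, before adding candidates. Knockout priority will go to those that most increase runs per micron of bundle per minute across all three chambers with dimer-like brightness, using run length to break ties.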